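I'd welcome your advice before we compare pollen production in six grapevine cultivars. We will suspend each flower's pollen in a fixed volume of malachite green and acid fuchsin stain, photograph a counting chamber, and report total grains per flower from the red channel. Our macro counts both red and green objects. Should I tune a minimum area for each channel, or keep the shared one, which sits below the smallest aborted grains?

Your macro accepts anything round enough and large enough. Counts made that way tend to collect impostors, although these can only mislead you if they reach the number you use.

Here the known impostors are little stained blobs beside viable grains, probably cytoplasm forced out during staining. Some of your cultivars may well have them. They register in green alone, so anyone dividing green by red to estimate viability needs a higher green minimum, just under the smallest viable grain.

You are reporting the red total, which stays the same however many blobs there are. Tuning green would change only a column that you won't use. Keep the shared low minimum, and convert the red counts to grains per flower as planned.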